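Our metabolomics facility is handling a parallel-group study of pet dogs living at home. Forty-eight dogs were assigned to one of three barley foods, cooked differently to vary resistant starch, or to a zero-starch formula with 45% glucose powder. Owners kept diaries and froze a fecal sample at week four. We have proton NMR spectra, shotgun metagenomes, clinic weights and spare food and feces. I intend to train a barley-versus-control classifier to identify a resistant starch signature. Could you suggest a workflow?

Read the diaries before training anything, because your classifier could become a diarrhea detector. Glucose at that level can loosen stools badly, probably by an osmotic effect. Short-chain fatty acids drop, pH rises and the community changes, whichever instrument measures them. Cross-validation won't expose the problem, since held-out controls ate the same sugar.

1. Summarize stool consistency, intake and weight change for each arm, and dry spare feces to measure dry matter. Aim for scores of 3.5–4, with 1 being liquid and 5 hard. Ignore the amount collected, since owners cannot pick up watery stool. Published experience is mixed and no safe glucose level is known, so this check has to settle it for your dogs.

2. Decide which arms are usable. Keep the control if its stools were normal. If it caused diarrhea, report that as the probable reason it stands apart and seek your signature within tolerated arms. If fewer than two remain, the starch effect is undeterminable. If the diaries omit stools, say diarrhea is still a likely explanation.

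3. Measure resistant starch in the foods as fed. Account for free glucose, which some assays read as starch, and remember that ground samples may misrepresent delivery to the colon.

4. Convert NMR fatty acid values to amounts per gram of wet feces, then divide by the dry matter fraction. A sick arm remains unsuitable after this adjustment.

5. Compare every arm with every other. Three overlapping barley groups, all similarly distant from the control, point toward the glucose formula.

6. Read metagenomic diversity beside the clinical picture, because diarrheic samples can score higher.

Be prepared for a faint signature. Quadrupling a low resistant starch content may hardly alter total acids or taxa, although other doses could help. Cooking also varies with dose here, so you cannot fully separate them. Next time, try thoroughly extruded barley as the control, and confirm tolerance in a few dogs beforehand.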